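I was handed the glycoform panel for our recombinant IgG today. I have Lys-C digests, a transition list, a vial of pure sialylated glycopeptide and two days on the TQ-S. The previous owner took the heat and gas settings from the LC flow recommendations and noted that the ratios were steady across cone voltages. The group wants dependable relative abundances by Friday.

Steady ratios don't prove that the glycans survive, since spraying and drying could strip sialic acid equally at every cone setting. I need to measure the loss itself. I'll inject the standard and divide the coeluting desialylated area by the sum of that area and the parent's. Then I'll cross high and low desolvation temperature, gas flow and capillary voltage, repeating the midpoint, and minimize that fraction while keeping usable signal. Cooler, slower gas is my best bet, with capillary voltage secondary. The evidence is narrow, so my own readout will decide.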